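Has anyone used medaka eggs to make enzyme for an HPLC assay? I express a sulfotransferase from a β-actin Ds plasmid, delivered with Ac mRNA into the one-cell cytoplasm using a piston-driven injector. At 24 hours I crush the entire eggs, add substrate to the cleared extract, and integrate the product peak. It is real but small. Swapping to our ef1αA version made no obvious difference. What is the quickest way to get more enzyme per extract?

Inject that ef1αA version into the yolk, keeping the Ac mRNA. Your promoter swap looked useless because the two perform alike in cytoplasm. Yolk delivery gives ef1αA roughly a 3.5-fold boost that neither β-actin nor capped mRNA shares. The usual medaka advice targets the embryo, but crushing entire eggs recovers enzyme from outside it too, whatever detector you use. Add a quarter more eggs to offset lower survival. Evidence beyond luciferase is thin, so compare background-corrected peak area per unit protein from both sites before switching permanently.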